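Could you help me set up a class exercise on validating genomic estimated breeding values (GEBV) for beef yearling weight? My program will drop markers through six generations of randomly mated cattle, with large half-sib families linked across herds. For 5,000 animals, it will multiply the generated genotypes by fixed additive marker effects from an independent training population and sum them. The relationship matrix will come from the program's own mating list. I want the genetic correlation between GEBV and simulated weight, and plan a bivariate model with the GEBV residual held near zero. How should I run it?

Run it as you propose. Holding that residual near zero is unsafe in real beef cattle with imputed genotypes and recorded pedigrees, where estimated GEBV heritability can fall far below 1. Your program, however, scores the very genotypes it generates, and the pedigree in the analysis is the one the markers travelled down. Nothing is miscalled, imputed or assigned to the wrong parent, and the large, linked families give strong pedigree information. Each GEBV is therefore an exact additive sum with an expected heritability of 1.

Build the relationship matrix from all six generations. Fit a mean for the GEBV, and give weight the effects you simulate, such as contemporary group. Use REML to estimate the two additive variances, their covariance and the residual variance of weight.

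Fix the GEBV residual variance at a tiny positive value that your software accepts, and set the residual covariance to zero. Then have the class divide the additive covariance by the square root of the product of the additive variances and report that correlation with its standard error.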